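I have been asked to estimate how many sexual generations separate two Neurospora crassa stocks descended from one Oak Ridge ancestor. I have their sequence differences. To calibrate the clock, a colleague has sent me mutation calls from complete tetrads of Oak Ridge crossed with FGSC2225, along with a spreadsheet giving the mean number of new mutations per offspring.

These mutations arise mainly through repeat-induced point mutation (RIP), in each parental nucleus before fusion. FGSC2225 is largely RIP-deficient even with a proficient mate, so the offspring mean would roughly halve my clock rate and double my generation estimate. I'll assign each 2:2 mutation to its parent by flanking polymorphisms, count it once, and check each genome for clustered C-to-T or G-to-A changes in repeats. If Oak Ridge shows them, its detection-corrected count divided by the number of asci becomes my calibration. FGSC2225 stays out of the clock.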